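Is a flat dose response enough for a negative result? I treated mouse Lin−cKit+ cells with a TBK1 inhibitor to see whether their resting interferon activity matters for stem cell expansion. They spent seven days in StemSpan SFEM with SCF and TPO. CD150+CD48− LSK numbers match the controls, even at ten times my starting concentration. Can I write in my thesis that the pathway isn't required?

Best answer: Not yet. SFEM contains albumin and favors differentiation and inflammatory cytokine secretion, which may cover for lost basal interferon signaling however much inhibitor you add. Rerun vehicle and inhibitor in low-inflammation polyvinyl alcohol medium (F-12, 0.1% PVA, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF, 100 ng/ml TPO), with SFEM wells from the same mice alongside. Titrate in PVA, and compare treated/vehicle ratios of absolute stem cell counts between media. Your target may or may not be masked. If a defect appears only in PVA, call it medium-specific and check whether albumin binds your compound.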